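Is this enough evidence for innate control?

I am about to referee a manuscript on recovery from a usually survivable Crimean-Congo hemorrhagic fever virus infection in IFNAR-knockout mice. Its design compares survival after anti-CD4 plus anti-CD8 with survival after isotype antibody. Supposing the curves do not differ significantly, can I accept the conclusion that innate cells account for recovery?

No. In this model, with at least one isolate, losing either CD4 or CD8 cells kills most mice, while losing both gives better survival. The authors' comparison can therefore miss two subsets that each matter. Labs get differing results, so they need to test their own system.

Ask for concurrent isotype, anti-CD4, anti-CD8 and combined groups, with daily weights and tissue virus around day 21. Double depletion prolongs weight loss and leaves survivors with more viral RNA even when mortality looks unremarkable. Recommend major revision, with those experiments required.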